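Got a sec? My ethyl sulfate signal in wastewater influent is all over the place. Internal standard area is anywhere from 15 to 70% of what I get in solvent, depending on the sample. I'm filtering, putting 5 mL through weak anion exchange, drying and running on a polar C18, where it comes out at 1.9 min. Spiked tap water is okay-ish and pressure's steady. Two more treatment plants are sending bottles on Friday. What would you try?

I'd try skipping the SPE and injecting diluted influent. This looks like ion suppression, since at 1.9 min EtS probably elutes with the salts. Those salts can also cause cartridge breakthrough, and direct injection removes that variable.

Influent usually has several to tens of µg/L, so there's often room to dilute. Spin or filter, add EtS-d5, dilute fivefold and tenfold in aqueous mobile phase, and inject 5 to 10 µL. Try your best and worst samples, spiked and unspiked. If the dilutions agree and spikes come back at 80 to 120%, go with that.

If you lack the sensitivity, compare internal standard added before and after SPE with a solvent standard. Similarly low areas in both mean suppression, so get more retention by starting at 100% aqueous or moving to a mixed-mode anion-exchange column. A low area only in the pre-SPE spike means extraction loss, so load just 1 mL, diluted with water, and elute with fresh 5% ammonium hydroxide in methanol. Standard addition is the fallback for stubborn samples.

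Have Friday's bottles shipped cold, freeze aliquots on arrival, and run a spike for each new plant. EtS keeps well frozen, so they can wait until the method's ready.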